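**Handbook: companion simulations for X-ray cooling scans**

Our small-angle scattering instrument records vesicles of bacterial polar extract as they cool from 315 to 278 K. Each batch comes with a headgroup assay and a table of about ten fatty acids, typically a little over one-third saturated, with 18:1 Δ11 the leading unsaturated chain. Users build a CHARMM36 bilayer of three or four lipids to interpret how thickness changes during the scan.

1. Match the batch's saturated fraction, counting minor chains and using a lipid with two kinked tails if needed. Palmitoyl at every sn-1 position forces 50% and encourages false gelling.
2. Substitute 18:1 Δ9 for native Δ11. Keeping only dominant chains packs the cold bilayer too tightly even at correct saturation, and a mid-chain kink loosens it.
3. Compare area, thickness and tail order with full-composition simulations along the scan. Other groups report uneven success, and scattering may not resolve errors this small.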